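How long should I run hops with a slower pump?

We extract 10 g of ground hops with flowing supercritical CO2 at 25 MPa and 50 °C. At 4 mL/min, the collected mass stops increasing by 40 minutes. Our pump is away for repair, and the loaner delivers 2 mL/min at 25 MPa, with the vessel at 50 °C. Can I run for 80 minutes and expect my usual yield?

Best answer: Your pressure, temperature and fluid composition are unchanged, so the CO2 is just as strong a solvent. Extra time can fail when a weaker fluid lowers the level at which yield plateaus, but slower pumping doesn't weaken it. Go ahead and match solvent per gram: new time = 40 × 4/2 = 80 minutes, giving 16 mL/g either way. The longer contact should, if anything, help. Extraction curves vary between materials and labs, so weigh your first batch of extract to confirm the usual yield.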